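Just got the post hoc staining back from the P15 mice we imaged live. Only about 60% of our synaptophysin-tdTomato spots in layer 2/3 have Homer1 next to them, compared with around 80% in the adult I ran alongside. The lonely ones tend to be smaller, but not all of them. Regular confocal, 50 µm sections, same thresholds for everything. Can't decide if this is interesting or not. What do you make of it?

It could be interesting, but my first bet is that much of the gap comes from detection. Young synapses often have smaller, dimmer Homer1 puncta, so identical thresholds can miss more at P15. With one adult, you also don't know how firm that 80% is.

I'd work through these in order:

1. Homer1 may be present but below threshold. Measure its raw intensity beside the lonely spots and rerun across a range of thresholds, rotating one channel 90 degrees to estimate chance pairing. If the gap closes after allowing for chance, dim partners are the likely explanation.
2. Antibody penetration may differ. tdTomato is visible throughout a 50 µm section, while staining often fades inside. Plot pairing against depth and, if it falls, use only the well-stained outer few microns.
3. Some spots may be transport packets or nascent boutons. Both are expected at P15 and fit the smaller sizes. Compare ages within size bins. If pairing matches, the difference is mainly that young axons carry more small spots.
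4. Some may be synapses with little or no Homer1, particularly inhibitory ones if your labeling includes interneurons. Gephyrin and PSD-95 staining would help explain the large lonely spots.

Your live data are the best asset here. If you can find the same axons in the sections, ask whether the lonely spots were mobile or newly formed, while the paired ones were stable. That would be a much stronger result than the percentages. It needs movies taken shortly before fixation, since even large puncta can move within minutes at P15, and one that has relocated looks new in daily stacks.

I'd do the threshold and depth checks first, since they need no new tissue. If the gap survives, stain four or five animals per age together, including the unimaged hemisphere to check for a window effect. Claiming that boutons truly lack a partner would take expansion microscopy with several markers or, better, EM.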